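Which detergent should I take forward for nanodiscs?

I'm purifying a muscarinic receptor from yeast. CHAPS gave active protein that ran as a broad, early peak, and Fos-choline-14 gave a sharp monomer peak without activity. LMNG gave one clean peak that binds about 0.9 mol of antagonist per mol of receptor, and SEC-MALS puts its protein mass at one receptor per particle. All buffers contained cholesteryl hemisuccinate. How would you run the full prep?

Run the whole purification in your existing LMNG and cholesteryl hemisuccinate conditions. The deciding fact is that the same peak contains one receptor per particle and nearly one binding site per receptor. You already have active monomers.

Blending your other two detergents is worthwhile when every detergent on its own forces a choice between activity and monomers. Then you would add about 0.1% CHAPS to an equal or greater weight of Fos-choline-14, avoiding a CHAPS excess because it brings oligomers back. LMNG has spared you that choice, and switching would only add optimization work and expose a healthy receptor to something harsher.

So solubilize as before, spin out the insoluble material, capture the receptor on your affinity resin and finish with gel filtration. Take the center of the peak and recheck its binding before assembly. Allow enough time for detergent removal when you make the discs, as LMNG leaves slowly. Afterwards, size the discs and test agonist-driven G protein activation, since antagonist binding alone does not show that the receptor can signal.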